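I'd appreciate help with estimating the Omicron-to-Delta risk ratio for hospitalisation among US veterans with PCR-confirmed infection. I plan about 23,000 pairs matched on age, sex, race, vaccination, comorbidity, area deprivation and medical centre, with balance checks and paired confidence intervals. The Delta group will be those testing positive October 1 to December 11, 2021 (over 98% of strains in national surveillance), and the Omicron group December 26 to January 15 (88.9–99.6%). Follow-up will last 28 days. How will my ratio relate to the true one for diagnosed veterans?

Each infection must first reach a PCR test. Home testing and mild, untested illness remove some people, probably in different proportions in the two periods. That would matter for a ratio covering all infections, but those people fall outside the stated target of diagnosed veterans.

Each diagnosis then receives a variant label by date, so some Delta cases enter the Omicron group. The Delta share is about 11% at worst and falls below 1%, making roughly 5% a reasonable overall estimate. If the true ratio were 0.50, the observed ratio would be 0.95 × 0.50 + 0.05 × 1, or about 0.53. Even 11% throughout would give only about 0.56. Contamination of the Delta group, at under 2%, adds very little. Erasing the difference would require most of the Omicron group to be mislabelled, which ordinary regional lags could not plausibly produce.

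Matching next leaves some patients behind, so the estimate applies most directly to veterans resembling the pairs. Those patients then become admissions or non-admissions. Follow-up of 28 days captures nearly all acute admissions, and missed outside admissions largely cancel if their proportion is similar in both periods. Patients admitted for other reasons who happen to test positive would probably move the ratio towards one if it were read as hospitalisation caused by COVID-19. They are legitimately counted in all-cause hospitalisation, so the outcome should be named accordingly, with respiratory admissions as a secondary analysis.

The ratio should therefore be close to the true hospitalisation ratio for comparable diagnosed veterans, with date-based assignment moving it towards one by roughly 0.02–0.05 and slightly understating Omicron's advantage. Restricting the Omicron group to January would check this. The result describes risk under the immunity and care of those weeks, and does not isolate intrinsic virulence.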